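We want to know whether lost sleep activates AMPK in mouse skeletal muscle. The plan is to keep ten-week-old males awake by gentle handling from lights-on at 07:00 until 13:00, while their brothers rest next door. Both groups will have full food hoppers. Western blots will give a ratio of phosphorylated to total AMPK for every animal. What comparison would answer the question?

The instinctive comparison is awake minus asleep, but that difference also contains any effects of feeding and weight change. Handled mice can finish about 5% light while eating little extra, whereas in some labs intake more than doubles. It follows that you must measure both first.

If intake rises, cancel that term with equal rations and reweigh. If weight falls, equal rations leave the second term standing, so add sleepers fasted to the same loss. This correction is unproven, and weight may partly track water and gut contents. Prioritise AMPK for follow-up if fasting fails to reproduce its response.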